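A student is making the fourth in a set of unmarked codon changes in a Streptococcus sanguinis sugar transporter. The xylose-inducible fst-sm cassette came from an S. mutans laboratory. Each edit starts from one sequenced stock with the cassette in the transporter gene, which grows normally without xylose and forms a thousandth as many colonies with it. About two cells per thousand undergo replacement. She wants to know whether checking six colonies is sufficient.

Among N cells, approximately Nf undergo replacement, while N/R unedited cells survive an R-fold selection. The correct fraction is therefore p = f/(f + 1/R). All n picks miss with probability (1 − p)^n, so 95% success requires n = ln(0.05)/ln(1 − p).

Borrowing R from another host would be unsafe, because one repressor residue can abolish selection after a transfer. Here, R was measured in the recipient stock itself, so it applies directly. With f = 0.002 and R = 1,000, p is two-thirds and three colonies suffice. She should pick her six and confirm the edit as usual.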